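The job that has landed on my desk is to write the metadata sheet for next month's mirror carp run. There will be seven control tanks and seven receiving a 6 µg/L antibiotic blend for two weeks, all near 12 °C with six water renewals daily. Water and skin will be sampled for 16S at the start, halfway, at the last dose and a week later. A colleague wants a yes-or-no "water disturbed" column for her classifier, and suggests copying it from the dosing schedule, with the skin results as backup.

I can't fill that column in advance. The last-dose water should be clearly shifted, but the halfway water may not be there yet, and a week of washout leaves only about a third of the effect. If she trains on near-normal water marked "yes", her model could start flagging clean tanks.

Skin won't settle it either. It stays detectably different for longer, but if flushing clears the water first, I would be copying over a state the water no longer has. And if skin only wins through having more samples, I need equal numbers to see that.

So I need two columns, one for exposure and one for measured state. For the second, I'll use her training tanks, equalise reads, and compare treated-to-control Bray–Curtis distances with control-to-control distances date by date. Washout samples with extra distance or still-depleted taxa become "recovering", and the rest become "no detectable disturbance". Halfway samples stay uncertain.

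I'll give her confirmed last-dose samples as positives and withhold the other post-dose dates until I've checked them.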